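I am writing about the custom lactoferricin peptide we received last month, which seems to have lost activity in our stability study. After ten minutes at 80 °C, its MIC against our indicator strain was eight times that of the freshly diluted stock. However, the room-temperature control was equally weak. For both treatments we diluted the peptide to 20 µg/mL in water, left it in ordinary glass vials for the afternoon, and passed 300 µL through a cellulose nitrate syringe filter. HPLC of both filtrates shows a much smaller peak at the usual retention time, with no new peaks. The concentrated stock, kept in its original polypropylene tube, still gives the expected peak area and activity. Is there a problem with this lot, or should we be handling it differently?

The lot looks fine, and you are most likely losing peptide by adsorption. The stock is intact, the unheated control is equally weak, and there are no new peaks to suggest degradation. I would change the following, in this order:

1. Omit the filter. Cellulose nitrate binds peptides strongly, and you are passing only 6 µg through it. Use sterile diluent instead, or, if you must filter, use a small low binding PVDF or PES unit and check recovery.

2. Replace the glass with low binding polypropylene, including the HPLC vials, because cationic peptides stick to glass.

3. Heat the peptide at a higher concentration, around 0.5 to 1 mg/mL if your study allows, and dilute just before testing.

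To locate the loss, hold 20 µg/mL solutions in glass and polypropylene for an afternoon, then compare filtered and unfiltered portions of each with a fresh dilution by HPLC. If recovery is poor even in unfiltered polypropylene, try 0.01% acetic acid as the diluent. For MIC dilutions, also include 0.2% BSA and use polypropylene plates, but keep BSA out of the heating and HPLC samples.

Once the room-temperature control recovers about 90% or more, repeat the 80 °C comparison, as the present losses could have hidden a modest heat effect.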